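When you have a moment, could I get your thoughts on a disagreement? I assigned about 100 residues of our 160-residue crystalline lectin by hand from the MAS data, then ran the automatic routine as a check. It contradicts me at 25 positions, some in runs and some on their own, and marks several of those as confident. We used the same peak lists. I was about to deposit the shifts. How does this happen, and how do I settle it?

Either assignment could be wrong. Runs usually mean one ambiguous link has misplaced a stretch, while isolated differences suggest overlap, swapped similar residues or mispicked peaks. Automatic confidence often measures only agreement between runs.

1. Check referencing, sequence numbering and tolerances, and discount trivial shift differences.
2. Rerun about 20 times with different seeds, fixing only secure, agreed assignments.
3. Compare both versions in the spectra, confident conflicts first. Walk from Gly, Ala, Ser or Thr anchors, requiring two matching nuclei per link and a compatible side chain. Ideally, have a colleague judge blind.
4. For remaining ties, record a discriminating spectrum, such as CANCO or a longer-mixing NCOCX.

Hold the deposition until then, and omit whatever stays ambiguous. Crystal packing can double peaks, so occasionally both answers are right.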